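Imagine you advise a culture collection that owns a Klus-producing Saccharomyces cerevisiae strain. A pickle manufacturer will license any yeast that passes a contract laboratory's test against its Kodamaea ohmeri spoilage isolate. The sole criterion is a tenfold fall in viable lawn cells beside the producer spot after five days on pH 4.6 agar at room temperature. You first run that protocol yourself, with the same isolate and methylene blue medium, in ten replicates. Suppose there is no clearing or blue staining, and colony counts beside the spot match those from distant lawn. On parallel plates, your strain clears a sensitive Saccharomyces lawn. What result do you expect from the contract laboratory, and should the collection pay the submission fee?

You have already run the test that decides the licence, using the same spoilage isolate, medium and protocol. Ten replicates gave no clearing, no blue staining and no drop in viable counts. The counts matter most, because they measure the contract's actual criterion, and a tenfold fall would be hard to miss.

An inactive producer would be the obvious source of a misleading negative, for example if the stock had lost its killer virus. But your strain clears sensitive Saccharomyces on parallel plates, which argues that it is active and that the pH and temperature permit killing. The meaningful difference between those plates is the lawn organism. Kodamaea may lack a suitable binding site or otherwise resist the toxin, though you don't need to know the mechanism to make this decision.

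The comparison between nearby and distant lawn could mislead if toxin had spread across the whole plate and killed both equally. That is implausible for a protein diffusing from one spot, especially with an intact, unstained lawn. Producer cells straying into the nearby sample could inflate its count, but they would have to mask a large loss consistently, and that still wouldn't explain the absence of any visible effect.

Then there is what might change at the contract laboratory. Its agar batch, lawn density and room temperature will differ slightly from yours. Such differences could tip a borderline result, but you have no partial effect to tip over the threshold. Activity in brine, at another pH or with concentrated toxin is beside the point, since none of those is being tested. Likewise, the ability of Klus to kill some other yeasts tells you much less than your direct result with this isolate.

I expect the contract laboratory to find no meaningful fall in viable Kodamaea and to fail the strain, so I would advise the collection not to pay the fee. I am very confident of that forecast, and I see no need for further testing before declining. The conclusion applies to this isolate under these conditions, and the strain may still be useful against other targets.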